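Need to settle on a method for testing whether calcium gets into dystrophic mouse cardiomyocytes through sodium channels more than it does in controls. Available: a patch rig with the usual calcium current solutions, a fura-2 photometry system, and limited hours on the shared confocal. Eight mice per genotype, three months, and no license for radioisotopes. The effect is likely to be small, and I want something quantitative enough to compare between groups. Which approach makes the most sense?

Use whole-cell patch clamp to measure TTX-sensitive calcium current in sodium-free solutions, with NMDG replacing the usual pipette cesium. Cesium flows out through sodium channels, survives TTX subtraction and can completely hide the calcium current. This approach is quantitative and separates calcium passing through sodium channels from calcium raised by sodium loading and Na/Ca exchange, which imaging in normal saline cannot.

1. Spend three weeks piloting on spare wild types. Use a bath of (mM) 135 TEA-Cl, 5 CaCl2, 1 MgCl2, 10 glucose and 10 HEPES, and an internal of 150 NMDG, 5 EGTA and 4 MgATP, brought to pH 7.3 with HCl. Avoid NaOH and sodium salts, since trace sodium mimics your signal.
2. Prepulse to −120 mV and step from −70 to −20 mV at a fixed time after break-in. Expect a few pA/pF.
3. Record before, during and after 30 µM TTX, so rundown isn't mistaken for block. If the difference current turns outward, dialyze longer and check for drift.
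4. Finish in 5 mM sodium to distinguish more channels from greater calcium permeability.
5. Use one region, such as the septum, since density varies regionally. Aim for five or six cells per mouse, blinded and alternating age-matched genotypes, and analyze by animal. Eight per group detects only about 1.5 between-mouse standard deviations, so report the confidence interval.

Sodium-free recording shows the capacity for calcium entry, which will be much smaller with sodium competing. If you also care about the indirect route, run fura-2 with and without TTX on cells from the same isolations. Save the confocal for questions about sparks or localization.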